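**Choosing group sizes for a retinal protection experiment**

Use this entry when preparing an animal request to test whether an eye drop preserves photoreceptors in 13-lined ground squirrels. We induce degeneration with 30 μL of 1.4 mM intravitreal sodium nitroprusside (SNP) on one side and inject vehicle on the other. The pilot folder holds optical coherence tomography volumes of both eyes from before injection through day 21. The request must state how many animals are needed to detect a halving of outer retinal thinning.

Group size depends on how much thinning SNP really causes. Do not take that figure from the difference between eyes, because this dose can also injure the vehicle eye. At a given variance, underestimating the effect by half roughly quadruples the request.

1. **Establish controls that never receive SNP.** If the pilot lacks them, extend it, randomizing squirrels of similar age in the same season to the usual injections or to bilateral vehicle. Simply leaving the second eye uninjected is not known to protect it.
2. **Scan both eyes at baseline and on days 1, 3, 7, 14, and 21.** Use day 14 or later for the calculation, because early distortion obscures thinning.
3. **Grade several registered sites per volume under masking.** Include band integrity and lesion extent, since one site can miss patchy injury.
4. **Compute loss = 1 − follow-up/baseline thickness for each eye.** This reference cannot have been altered by the drug.
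5. **Find the effect, D.** Subtract the control animals' mean loss from that of the SNP eyes. Average each control's two eyes first, because the animal is the independent unit. Keep nonresponders in, as the main experiment may have them too.
6. **Assess the opposite eyes as an outcome.** Compare them with the control animals and count those with lesions, which averages can hide. Never subtract their loss, as it may be real SNP damage.
7. **Calculate the group size.** For 80% power at a two-sided 5% level, use approximately n = 16s²/(D/2)² per group, where s is the standard deviation of loss among SNP eyes. Round up and add a vehicle-only group so that protection can be measured against unexposed animals.

Injury to the opposite eye rests on limited imaging evidence, and its average size is unknown. Check it through step 6 in each cohort, and apply no standard adjustment.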